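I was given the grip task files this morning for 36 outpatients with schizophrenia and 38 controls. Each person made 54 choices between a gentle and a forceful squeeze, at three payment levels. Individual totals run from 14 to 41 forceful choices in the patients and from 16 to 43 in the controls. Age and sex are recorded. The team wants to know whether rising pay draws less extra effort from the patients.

I should fit the usual mixed logistic regression to everyone, with group, reward, their interaction, age, sex, and participant intercepts and slopes. That approach can mislead when people who always choose hard are concentrated among patients, inflating low-reward effort and masking a high-reward shortfall. Only some samples show this, so individual totals need checking. Ours run from 14 to 41 out of 54, which means everybody used both options. There is nobody to set aside for a second fit. I will report the interaction and the contrasts at each payment, with confidence intervals.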